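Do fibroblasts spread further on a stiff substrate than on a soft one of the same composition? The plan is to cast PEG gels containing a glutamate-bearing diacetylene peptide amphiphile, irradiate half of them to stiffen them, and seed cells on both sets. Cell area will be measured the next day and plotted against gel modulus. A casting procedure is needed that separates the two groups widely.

1. Any stiffness effect on spreading depends on the gap between the two moduli, and that gap comes from UV polymerization of the diacetylene tails.
2. Polymerization can depend on pH. There is a glutamate-bearing amphiphile for which it is strong at 7, weaker at 5 and minimal at 9, with irradiated PEG composites about half as stiff at 5 as at 7. Acidifying to promote gelation could therefore weaken the very gels meant to be stiff, so the starting point is pH 7 for every component.
3. Polymer absorbs visible light, which lets you test your own sequence. Give 5 mM samples at pH 5, 7 and 9, and at pH 7 with any required salt, the same 15-minute exposure. Calculate gain = integrated 400–700 nm absorbance after UV − that before UV.
4. Faster polymerization need not mean a stiffer gel when cross-linkers differ, and cured gels can soften on soaking. Gain therefore only gives a shortlist.

Cast at pH 7 first, measure modulus before UV, after UV and after a day in medium, and seed the formulation that keeps the widest gap.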